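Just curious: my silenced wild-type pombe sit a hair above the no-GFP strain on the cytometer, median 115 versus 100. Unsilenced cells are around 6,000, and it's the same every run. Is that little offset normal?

Yes, that's normal. Your offset is 15 units out of a range of about 5,900, so the silenced cells are giving roughly 0.25% of the unsilenced signal, which is excellent repression.

Heterochromatin lets a trace of transcription through, and small differences in cell size or autofluorescence between strains can also produce a gap that size. Either would repeat from run to run, and there's nothing to fix.

Keep including the no-GFP strain for background subtraction, and set your off gate using the silenced population so those cells aren't counted as weakly on.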